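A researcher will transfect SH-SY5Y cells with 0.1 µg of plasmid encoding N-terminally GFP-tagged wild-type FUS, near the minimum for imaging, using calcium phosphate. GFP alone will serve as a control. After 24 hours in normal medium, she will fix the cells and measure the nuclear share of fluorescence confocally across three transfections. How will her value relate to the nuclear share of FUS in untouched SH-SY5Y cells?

The main thing to consider is whether your tagged protein gets imported like native FUS. FUS enters the nucleus through a C-terminal PY localisation signal recognised by transportin, and an N-terminal GFP leaves that signal free. The fusion is also too large to leak out readily, so the tag should have little effect.

Overexpression could push some FUS into the cytoplasm or into granules, and even 0.1 µg of plasmid will give a few bright cells. However, a substantial shift would require import or nuclear binding to be overwhelmed in much of the population, which is unlikely at near-minimal expression. Calcium phosphate can also stress cells, and strong calcium or osmotic stress can redistribute FUS, but such shifts are generally reversible and should have largely subsided after 24 hours in normal medium.

Your value should therefore be a good approximation to the nuclear share in untouched SH-SY5Y cells. Both should be predominantly nuclear, at a rough estimate 80 to 90% or more depending on segmentation and background subtraction, with any bright outliers pulling yours slightly lower. GFP alone should spread through both nucleus and cytoplasm.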